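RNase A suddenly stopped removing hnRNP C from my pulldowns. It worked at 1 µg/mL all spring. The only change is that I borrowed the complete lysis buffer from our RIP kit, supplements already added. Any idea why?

The borrowed buffer almost certainly contains RNase inhibitor, a standard supplement in complete RIP lysis buffer. The usual protein inhibitors bind RNase A very tightly, and at only 1 µg/mL, much or all of your enzyme could be neutralized. The RNA then survives and hnRNP C stays attached.

Go back to your spring buffer, or make up the kit's base buffer with protease inhibitors only. To confirm the cause, split a cell pellet between the old and borrowed buffers and run each with and without RNase. For a quicker check, incubate a microgram of total RNA in each buffer with 1 µg/mL RNase A for 15 minutes and run a gel. If the RNA survives in both, replace your RNase dilution.

Lysates you've already made are still usable. Do the pulldown, wash three times in inhibitor-free buffer, then digest on the beads with 10 to 20 µg/mL RNase A for 15 to 30 minutes at room temperature and wash again. If you must digest in the lysate, try RNase I or T1, which the usual RNasin-type inhibitors don't block. Check the supplement's label first, because SUPERase-In inhibits those as well.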